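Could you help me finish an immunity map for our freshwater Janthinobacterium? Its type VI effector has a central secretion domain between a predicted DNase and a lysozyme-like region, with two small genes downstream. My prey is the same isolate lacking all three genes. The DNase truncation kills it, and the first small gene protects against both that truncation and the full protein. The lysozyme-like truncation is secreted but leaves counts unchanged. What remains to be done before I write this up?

You need to repeat the mapping in another species. Your isolate may tolerate the lysozyme-like domain even without immunity, which would hide both its activity and the second gene's role. More secretion blots or catalytic mutants cannot expose an activity to which the prey is insensitive.

1. Express each domain separately in laboratory E. coli, adding a periplasmic signal peptide to the lysozyme-like one. Use the secretion domain alone as a control. Toxicity indicates a suitable prey, although it does not demonstrate delivery.

2. Find your isolate's other effectors, ideally by comparing wild-type and secretion-deficient secretomes. Some may be encoded far from the secretion cluster. E. coli lacks immunity to them, so they would mask your effector.

3. Delete them along with your effector, keeping immunity and structural genes. The resulting attacker must secrete Hcp but kill no more than a secretion-deficient mutant. Remaining killing suggests a missed effector. If the deletions impair secretion, use catalytic inactivation instead.

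4. Introduce empty vector, the full effector or either truncation with its whole secretion domain. Include a secretion-deficient control. Verify that each protein is secreted and that the full effector restores killing.

5. Prepare E. coli and your deletion prey with empty vector, the first gene, the second gene or both.

6. Compete the attackers against all eight prey, starting at 4:1 attacker to prey for four hours on agar. Adjust until the full effector clearly separates from empty vector, then compare log-transformed survivors within each species.

If the lysozyme-like truncation kills E. coli and only the second gene protects, you have a second pair with prey-dependent activity. Prey susceptible to both ends should then need both genes against the full protein. If neither species dies, try other prey or conditions before reporting inactivity. Evidence for this kind of kin resistance comes from very few effectors, so let the second panel decide.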